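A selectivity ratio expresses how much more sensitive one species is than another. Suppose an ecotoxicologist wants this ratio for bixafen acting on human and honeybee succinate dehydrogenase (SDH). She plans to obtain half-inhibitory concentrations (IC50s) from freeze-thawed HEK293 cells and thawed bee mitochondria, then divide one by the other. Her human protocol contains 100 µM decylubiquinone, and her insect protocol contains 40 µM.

The ratio inherits whatever the recipes do to its two terms. In both these preparations, adding decylubiquinone alters the strength of bixafen inhibition, so a difference between protocols could pass for a difference between species.

Move both samples to one assay, succinate:cytochrome c reductase, in which electrons pass through SDH, native quinone and complex III. Match their uninhibited SDH activities and follow absorbance at 550 nm. Near each IC50, run replicate bixafen and solvent reactions with and without 80 µM decylubiquinone, subtracting blanks containing the SDH blocker malonate. If percent inhibition shifts in either, collect both full curves without the supplement.

Next, bypass SDH with 20 mM glycerol-3-phosphate, using antimycin to block complex III in the blank. If this route is inhibited, assay complex III directly at a fixed, stated decylubiquinol concentration. When either control IC50 approaches the succinate value, as happens with bixafen in honeybees, report that complex III may contribute.

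Which recipe better represents living cells remains unsettled. Present the ratio as a comparison of pathway sensitivity under one shared, stated set of conditions.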